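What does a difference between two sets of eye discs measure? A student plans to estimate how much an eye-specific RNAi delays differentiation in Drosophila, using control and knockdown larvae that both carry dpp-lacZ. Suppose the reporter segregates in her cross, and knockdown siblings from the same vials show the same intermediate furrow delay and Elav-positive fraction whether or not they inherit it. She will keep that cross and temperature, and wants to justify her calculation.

Let B be the Elav-positive fraction of a normal eye field. Let K be the change caused by knockdown, R the change caused by the reporter, and I any extra change that appears only when they are combined.

Reporter controls measure B + R. Knockdown animals with the reporter measure B + R + K + I. Subtracting gives K + I, so the usual design credits any interaction to the knockdown. Normal-looking controls speak only to R.

That interaction matters with ey-Gal4-driven Cdc16 RNAi, where dpp-lacZ converts poor furrow progression into absence of the furrow while controls still form one. There, the phenotype must be defined without the reporter.

Now take this student's siblings. Knockdown noncarriers measure B + K, so carriers differ from them by R + I. She sees no such difference. Her delay is also intermediate, which means a worsening had room to show. Her carriers therefore represent the knockdown's own severity, and with normal controls, R and hence I are both undetectable.

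The planned subtraction reduces to K under these conditions. She should go ahead with dpp-lacZ in both groups.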